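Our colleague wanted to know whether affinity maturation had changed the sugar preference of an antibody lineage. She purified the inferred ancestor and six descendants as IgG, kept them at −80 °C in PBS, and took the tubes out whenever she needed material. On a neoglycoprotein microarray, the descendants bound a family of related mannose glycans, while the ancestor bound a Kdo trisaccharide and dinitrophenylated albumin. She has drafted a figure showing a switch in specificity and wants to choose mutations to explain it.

Most people would first run the ancestor on an analytical size-exclusion column and accept a single peak as proof of health. That test cannot settle this. Freezing and thawing unprotected IgG can generate convincing array signals while leaving the peak almost unchanged, and both of the ancestor's hits are known to attract damaged antibody. The descendants are more believable because related glycans support one another.

Mutagenesis should wait for a new batch of the lineage, since additives are not known to repair old damage. She should keep the Protein A acid step brief, follow with preparative size exclusion if possible, measure concentration and profile some material unfrozen. Before freezing the remainder in single-use tubes, she should combine four parts antibody with one part 1 M trehalose, for 0.2 M sugar and 80% of the starting protein concentration. A protein-specific IgG processed alongside will show on the array whether handling lights up those two spots.

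If the fresh ancestor no longer binds them, the proposed switch loses its support. If it still does and the control stays blank, she should confirm with another assay.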